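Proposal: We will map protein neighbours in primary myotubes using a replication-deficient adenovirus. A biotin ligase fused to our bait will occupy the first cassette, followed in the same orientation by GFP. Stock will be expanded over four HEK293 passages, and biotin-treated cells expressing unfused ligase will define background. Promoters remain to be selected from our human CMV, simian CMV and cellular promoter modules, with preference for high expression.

Review: Nonspecific labelling is the standard objection to this method, and the unfused ligase control addresses it. My concern is that selecting on strength could leave homologous sequences, aligned alike, at both ends of the gene that matters.

A propagating genome can shed any segment so enclosed through recombination. Small islands of conservation probably serve even when the rest has drifted, and nothing restores the segment once it has gone.

The casualty here would be the bait fusion. GFP would survive, so cultures matched for fluorescence could contain far less ligase than intended, and real neighbours would be scored as absent.

Please rule out the human and simian CMV combination as well as two human copies. Although only about 61% identical, the two can recombine during adenovirus growth, and three passages can leave scarcely any of the upstream gene. How much this varies between constructs is unknown. Specify human CMV for the ligase and EF1α for GFP, with distinct polyadenylation signals, in both bait and control vectors. Also budget for digests of purified final-passage viral DNA against the parental plasmids, and accept a stock only if the ligase fragment holds its intensity relative to the backbone.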